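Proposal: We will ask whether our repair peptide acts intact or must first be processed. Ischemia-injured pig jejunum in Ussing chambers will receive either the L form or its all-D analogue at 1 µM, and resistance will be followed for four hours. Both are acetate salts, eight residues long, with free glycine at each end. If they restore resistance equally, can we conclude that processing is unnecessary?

Review: The argument treats a modified molecule as one whose processing is zero, without measuring it. Such modifications often only slow a process, and a little activity can accomplish a lot. A plasmid built for T7 polymerase can make more than native amounts of protein in bacteria lacking that enzyme, possibly because the host's polymerase reads it.

Your supposed zero has four hours in contact with brush-border peptidases. If both arms generate fragments, repair could look independent of processing even while depending on it.

Glycine has no D form, and neighbouring D-residues need not stop its removal. Your analogue may last only about twice as long as the L peptide, although results differ between laboratories. Please run an LC-MS pilot on both forms, starting from a guessed half-life of 80 minutes for the analogue, which would leave about 12% at four hours. Sample several times in the first 160 minutes. Follow products trimmed at either end and at both, since the dominant fragment may change, and test the main ones for activity, alone and with the parent, before drawing your conclusion.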